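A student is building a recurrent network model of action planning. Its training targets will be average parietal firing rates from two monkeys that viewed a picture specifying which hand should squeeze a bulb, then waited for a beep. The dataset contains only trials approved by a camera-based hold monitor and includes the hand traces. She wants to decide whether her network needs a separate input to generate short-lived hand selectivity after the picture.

1. How do these firing rates arise? They combine responses to the picture, preparation, and any commands or feedback from movements too small to trip the monitor. Averaging preserves movements that consistently follow one instruction. Fitting the averages directly could therefore build a monkey's twitch into the network as a selection input.

2. What should she compute before fitting? She should reference each hand's traces to the period before the picture and predict the instructed hand from them with a cross-validated linear discriminant. Each monkey needs its own analysis, using approved trials from picture onset through the delay, with shuffled labels for comparison. She should then compare the timing of motion and neural selectivity.

3. Which outcome would support the extra input? Short-lived selectivity in a monkey with uninformative motion would support it, although only electromyography could address squeezing without visible displacement. Selectivity found only alongside predictive motion is possibly movement-related and should not dictate the architecture. Two animals cannot prove that explanation, so she should repeat the check in any further animals.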